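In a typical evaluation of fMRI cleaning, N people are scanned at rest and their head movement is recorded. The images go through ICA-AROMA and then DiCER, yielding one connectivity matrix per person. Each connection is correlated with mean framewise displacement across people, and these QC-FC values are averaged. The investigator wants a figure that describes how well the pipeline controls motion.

Write person i's standardized connection strength as a(i) + b(i), where a is reproducible and b comes from ICA's random starting point. With standardized motion z, approximately,

QC-FC = Σz(i)a(i)/N + Σz(i)b(i)/N.

The second term is redrawn on every run. For independent disturbances, it shrinks only as 1/√N, while good denoising makes the first term small too. DiCER enlarges the disturbance by deriving brain-wide regressors from whatever ICA leaves, so it persists in the average over connections. For N near a hundred, identical data can yield means about a tenth apart, with opposite signs.

One run cannot separate the terms, and fixing its seed simply freezes their sum. It follows that we must draw b repeatedly. Execute the entire chain from ICA onward about ten times with fresh seeds, refitting all regressors and scoring each execution on its own. Present the mean and range for signed mean and median absolute QC-FC. The mean estimates typical performance, and the range shows what a one-time user risks. Its width is not well established across acquisitions, so judge competitors against the range you obtain.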